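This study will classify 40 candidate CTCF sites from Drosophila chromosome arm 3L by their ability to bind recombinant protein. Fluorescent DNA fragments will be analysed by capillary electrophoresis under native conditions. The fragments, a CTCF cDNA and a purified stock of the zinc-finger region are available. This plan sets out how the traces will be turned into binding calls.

Each trace arises as free DNA and protein-bound DNA pass the detector at different times. A missing complex peak therefore reflects the protein supplied as well as the sequence. The isolated eleven fingers of fly CTCF can miss sites that the complete protein binds, and changing the detector does not remove that bias.

The primary analysis will accordingly use full-length GST-CTCF, which E. coli can produce in active form. Each batch will be checked for intact fusion, with a calculated mass near 120 kDa.

A fragment will be called bound if this protein gives a complex while the GST-only and unrelated-DNA controls give none. It will be called negative only if no complex appears throughout a full-length titration that shifts an established site. Any fragment tested solely with the fingers and showing no complex will be recorded as undetermined.

No correction factor will be applied, because the evidence is qualitative and supplies no general miss rate. Any construct effect on this instrument will be checked with equimolar runs. Occupancy in cells will require separate measurement.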